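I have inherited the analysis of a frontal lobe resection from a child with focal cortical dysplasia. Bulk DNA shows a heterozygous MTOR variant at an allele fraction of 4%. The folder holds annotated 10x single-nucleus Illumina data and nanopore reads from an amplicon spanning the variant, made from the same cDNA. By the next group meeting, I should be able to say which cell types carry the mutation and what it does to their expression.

My instinct is to match cell barcodes and take a consensus, but that can yield far too many mutants, possibly through chimeras or barcode and UMI errors. I need separate evidence that each molecule existed.

I'll therefore list the barcode and UMI pairs that Illumina assigns to MTOR in retained nuclei. Reads matching a pair form my strict set, while a barcode alone qualifies them for the permissive set. For each, I'll build quality-weighted UMI consensuses and combine them into Bayesian genotypes per nucleus.

With n molecules per nucleus, I expect a mutant fraction near 2 × 0.04 × mean(1 − 0.5^n), or 4% to 8% of those genotyped. Several times that would send me back to tighten read and UMI support.

Only strict calls will decide which types are carriers, and thinly covered types stay unresolved. Because strict matching loses real molecules, I'll use permissive calls to compare expression inside those types, checking that strict effects point the same way.

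What if mutant microglia survive strict calling? Labs disagree about whether they carry these variants, so I'll request DNA genotyping before removing any.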